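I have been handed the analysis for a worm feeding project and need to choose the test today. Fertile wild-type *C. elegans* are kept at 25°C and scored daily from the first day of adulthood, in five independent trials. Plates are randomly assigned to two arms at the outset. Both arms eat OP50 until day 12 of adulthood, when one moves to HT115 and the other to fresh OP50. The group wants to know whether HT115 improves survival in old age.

Do I need to weight early deaths? I would if the foods differed during roughly the first ten days, when diet can open a gap that later closes and escapes logrank. But these arms are treated identically until day 12. Any earlier gap is chance, and Wilcoxon would give that noise the most weight.

The question concerns late deaths, so I will prespecify ordinary logrank: `survdiff(Surv(day, dead) ~ arm + strata(trial), data = worms, rho = 0)`. I will report it with the survival curves and the mean lifespan difference, including its confidence interval.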